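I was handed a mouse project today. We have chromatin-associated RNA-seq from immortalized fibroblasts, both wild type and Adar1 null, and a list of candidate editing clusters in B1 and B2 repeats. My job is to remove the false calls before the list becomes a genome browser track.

What could still edit in these null cells? ADAR2 could, especially with so much intronic RNA. It can sustain roughly half of human cluster editing, so subtracting shared calls might erase real clusters. Results vary among labs, and mice may differ, so I'll check whether A-to-G clusters outnumber C-to-T controls in our null.

To judge falsehood, I need cells lacking both enzymes. I'll keep well-covered clusters whose G/(A+G) falls at least 85% there, reject unchanged ones, and flag the remainder as ambiguous. The Adar1 null will tell me only about ADAR1 dependence.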